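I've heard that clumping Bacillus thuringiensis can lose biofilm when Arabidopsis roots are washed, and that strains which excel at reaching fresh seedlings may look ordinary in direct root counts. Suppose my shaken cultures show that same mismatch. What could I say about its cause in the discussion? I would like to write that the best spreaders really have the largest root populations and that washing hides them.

That sentence claims too much. I can say plainly that these aggregating strains can shed most of a thick biofilm during washing and transfer, and that rinsed counts probably underrate their total load. Whether that explains the mismatch is unsettled. Spreading also requires leaving one root and growing on another, so my strains might just hold on less firmly and disperse better.

I can test the load question. I'll image clumping and non-clumping strains before lifting and after identical gentle rinses, and pool fallen clumps with the rinse. Then I'll disperse and plate roots and rinse, confirm dispersal microscopically, and subtract carried-over free cells using counts of the culture liquid. If the clumper loses a much larger share and adding it back changes the ranking, I can report that handling biased my load comparison. That still wouldn't show why it spreads well.

I'll report spread as a separate trait and write: "Biofilm loss during rinsing may contribute to the difference between assays, as may weaker attachment with better dispersal."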